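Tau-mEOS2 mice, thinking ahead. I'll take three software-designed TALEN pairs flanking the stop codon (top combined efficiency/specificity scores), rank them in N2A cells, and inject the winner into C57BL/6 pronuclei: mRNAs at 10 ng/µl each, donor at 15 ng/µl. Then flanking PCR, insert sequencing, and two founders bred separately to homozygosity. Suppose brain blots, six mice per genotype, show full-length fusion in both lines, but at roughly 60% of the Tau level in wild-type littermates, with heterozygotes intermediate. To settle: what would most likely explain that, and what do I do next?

Follow the TALENs first. They are translated in the zygote, cut during the earliest divisions and disappear, so they could leave mutations at similar sites. To explain your result, though, both founders would need hits that lower Tau similarly and stay with the tagged allele through breeding. Unlinked hits would segregate into wild-type littermates too, and the same consequential linked hit in both lines is improbable. Agreement between lines, with intermediate heterozygotes, points to the insertion itself.

Now follow the allele in a neuron. Its promoter is unchanged, but each transcript carries roughly 700 extra bases just ahead of the 3′ UTR, which could alter processing, stability or translation. Each protein then spends its life attached to a 26 kDa domain that must fold and could hasten its clearance. A modest change at either stage would readily give 60%.

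Finally, the molecule is extracted, denatured and driven onto a membrane. The larger fusion could transfer less well, or an antibody binding near the C-terminus could recognise it poorly, and either effect would also track genotype. However, losing 40% this way is less likely with a mid-region, phosphorylation-independent antibody and an adequate wet transfer, and it is cheap to check.

The likeliest explanation is that the tagged allele really yields less Tau, although these blots cannot separate reduced production from faster turnover. Confirm the level with a second pan-Tau antibody on a dot blot of total lysate, and compare the two bands within heterozygote lanes. Then run RT-qPCR across shared upstream exons, with an allele-specific assay in heterozygotes. Low tagged mRNA implicates transcription, processing or stability, while normal mRNA calls for pulse-chase labelling in cultured neurons to separate synthesis from decay. Keep both lines, backcross routinely and report the reduced expression. You don't need new TALENs or an off-target search to explain it.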